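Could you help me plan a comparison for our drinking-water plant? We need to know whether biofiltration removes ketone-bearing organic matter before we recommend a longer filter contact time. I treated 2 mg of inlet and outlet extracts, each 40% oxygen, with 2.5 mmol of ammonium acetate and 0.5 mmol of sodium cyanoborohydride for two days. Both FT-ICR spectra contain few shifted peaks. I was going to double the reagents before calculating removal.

Adding reagent is the usual response to weak labeling, but it assumes that the yield levels off, whereas in natural organic matter it can turn downward. Your samples each contain 2 × 0.40 / 16 = 0.05 mmol of oxygen, so you are already at 50/10 ammonium/hydride equivalents. That may give only about half the signal available at 10/2, and unequal suppression would distort your removal estimate.

1. Repeat both extracts at 2/0.4, 10/2 and 50/10 for 48 hours, with replicate untreated controls. The middle dose is 0.5 mmol of ammonium acetate and 0.1 mmol of cyanoborohydride. Its generality is unproven, so keep all three.
2. Evaporate, acidify to pH 2 in a fume hood because of hydrogen cyanide, and extract.
3. For each water, select the dose giving the most extracted nitrogen and nitrogen-containing signal.
4. Should conversion remain low, lengthen both reactions to 168 hours and track the accompanying carbon loss.
5. Compare inlet and outlet under those conditions. Both values are lower bounds and include any aldehydes, so treat apparent removal as approximate.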